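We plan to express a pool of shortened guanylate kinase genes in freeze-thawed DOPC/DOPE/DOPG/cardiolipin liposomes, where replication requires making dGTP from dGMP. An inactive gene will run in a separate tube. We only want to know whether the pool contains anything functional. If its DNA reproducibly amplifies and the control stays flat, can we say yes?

**Best answer**

Pooled compartments can share products, making a signal more widespread than its source. Resistant citrus shoots can similarly have PCR-positive stems, probably from bacteria supplied by an infected rootstock. In your membrane, inactive genes can amplify too, probably using their neighbours' nucleotide. To enrich the working genes, you would start with 30 mol% cholesterol and measure that cross-feeding.

But feeding requires a producer, and a producer's existence is all you are asking about. Even copies made with borrowed nucleotide testify to a working kinase somewhere in the tube. Run the experiment as planned and, given that result, report that at least one member of the pool is functional.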